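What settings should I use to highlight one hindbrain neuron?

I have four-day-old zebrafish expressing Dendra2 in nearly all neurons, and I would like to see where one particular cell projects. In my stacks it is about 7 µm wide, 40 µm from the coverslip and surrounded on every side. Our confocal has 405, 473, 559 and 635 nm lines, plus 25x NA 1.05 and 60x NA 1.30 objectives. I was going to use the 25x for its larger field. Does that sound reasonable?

Use the 60x, and do primed conversion with your 473 and 635 nm lines. The standard 405 nm route would label neurons above and below yours, however far you turn it down. You don't need any beam-separating attachment, but you do need that aperture. At NA 1.30 the converted layer is roughly 4–8 µm deep, whereas your 25x would give something over 10 µm. Remount closer to 20 µm if you can, because 40 µm is borderline for a cell that size.

Get 2–4 µW of blue and 1–2 mW of red at the specimen. Park a 4–5 µm circle in the soma's center and run both lasers simultaneously at around 2 µs per pixel. Give it several seconds to a minute, then look with 559 nm. If it's dim, add time, since more blue will bleach it.

Those depths are gel estimates and nobody should promise you a success rate, so check an xz view for stray red cells. Then allow 2–4 hours for the projections to fill.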